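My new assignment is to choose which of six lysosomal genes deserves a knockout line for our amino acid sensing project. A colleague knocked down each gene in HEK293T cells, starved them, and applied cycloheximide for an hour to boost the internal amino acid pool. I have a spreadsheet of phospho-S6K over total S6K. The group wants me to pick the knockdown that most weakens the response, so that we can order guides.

The ranking is only useful if the response being weakened is a response to amino acids. An hour without translation also drains unstable proteins, among them NPRL2, part of the GATOR1 brake on mTORC1. The fraction left is 2^(−time/half-life), so a 15-minute half-life would leave one sixteenth. A knockdown that merely slowed NPRL2 breakdown might top my list, and we would spend months on the wrong gene.

I cannot repair the spreadsheet by arithmetic. The half-life comes from overexpressed, tagged protein, and how much activation its loss causes, if any, is unsettled. The guides should wait for a direct test.

1. I will repeat the six knockdowns and a nontargeting control, and withdraw amino acids for 50 minutes in medium with dialyzed serum.
2. I will return amino acids, including glutamine, to their normal medium levels from a warm, pH-neutral stock. Each knockdown will have a mock-treated starved partner with identical serum and glucose.
3. After ten minutes I will lyse the cells and measure phospho-T389 relative to total S6K.
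4. I will rank the genes by how reproducibly they shrink the difference between fed and starved wells, compared with the control.

If the group wants to keep the drug assay, it needs checking first. I would harvest drug and vehicle wells at 0, 5, 10, 15 and 30 minutes for amino acids, S6K phosphorylation and NPRL2, confirming the antibody on depleted cells. NPRL3 stays stable and cannot stand in. Fitting the natural log of loading-normalized NPRL2 against time gives a half-life of −0.693 divided by the slope. I would need an interval in which amino acids and phosphorylation climb before NPRL2 declines, and even then REDD1 loss could contribute.

For now, the spreadsheet tells me which genes alter the response to translation inhibition. I will choose the knockout from the refeeding results.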